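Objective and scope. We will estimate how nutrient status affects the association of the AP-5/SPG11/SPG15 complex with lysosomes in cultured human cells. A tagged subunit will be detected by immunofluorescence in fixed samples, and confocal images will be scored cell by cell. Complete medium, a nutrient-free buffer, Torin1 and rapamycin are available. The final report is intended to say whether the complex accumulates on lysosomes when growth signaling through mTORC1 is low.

Comparisons. Starved and drug-treated samples will never be pooled as a single "low mTORC1" group. In cultured human cells, one hour of starvation increases lysosomal recruitment of this complex, while Torin1 or rapamycin lowers it below the fed baseline. Pooling would set opposite effects against each other, and using a drug to represent starvation would give the wrong sign.

Conditions. Each of three replicates will contain four arms, run together for 1 h at 37°C:

- Fed cells will remain in complete medium.
- Starved cells will be washed three times and held in PBS with calcium and magnesium.
- A third arm will receive 250 nM Torin1 in medium.
- A fourth will receive 200 ng/ml rapamycin in medium.

Images. Cells will be fixed in 3% formaldehyde, permeabilized with 0.1% saponin and co-stained for the tagged subunit and mTOR. Parallel LAMP1 staining will identify lysosomes. All images will be unsaturated and acquired with identical settings.

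Primary outcome. Puncta will be counted at a single threshold in at least 20 cells per arm in each replicate. Whole-cell intensity will not be scored, because protein released from lysosomes can make cells appear brighter.

Calculation. Within each replicate, the fed mean will be subtracted from each treatment mean. We will report the average and spread of these differences across replicates, expecting a positive value for starvation and negative values for the drugs.

Supporting outcome. We expect mTOR to disperse on starvation and remain lysosomal with either drug. Its location will be described separately, since it does not reliably predict recruitment of the complex.

Reporting. The conclusion about nutrient status will rest on the starved-minus-fed difference alone, and each drug-minus-fed difference will be reported under that drug's name.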